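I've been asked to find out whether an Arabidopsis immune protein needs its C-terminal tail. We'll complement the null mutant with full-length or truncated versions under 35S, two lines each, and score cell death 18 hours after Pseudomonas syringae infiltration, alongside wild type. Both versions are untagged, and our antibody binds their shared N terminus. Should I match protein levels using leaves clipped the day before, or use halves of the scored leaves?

Unequal detection would be the obvious fear with a truncation, but both versions keep the antibody's binding region. What bothers me is the idea of matching two things and then perturbing them. Equality at the start needn't last once a treatment has had the chance to alter synthesis or breakdown, and a difference in amount can then pass for a difference in function.

If the truncated protein dwindled during infection, I'd see no rescue and declare the tail essential for activity. If it built up, sheer quantity might disguise a weak protein, and I'd call the tail dispensable. The previous day's clippings would look fine either way.

I can't predict which, if either, will happen. Products of 35S constructs can become scarcer, stay constant or become more plentiful within a day of Pseudomonas infiltration, and labs differ for no known reason. My wild-type benchmark could shift too, since induction of a native gene can be enough to remove a transgene's lead in transcript.

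I'll use the scored leaves, then. At 18 hours I'll take one half for cell death and freeze the other for protein and RNA. Every genotype gets an untreated baseline and an 18-hour mock, and I'll confirm that my references hold steady during infection. For each line I'll work out infected over mock, and infected over infected wild type. A lower level may still complement, so a drop alone won't disqualify a line. But I'll attribute failed rescue to lost activity only if the truncated protein, in those infected leaves, is at least as abundant as full-length protein in a line that rescues.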